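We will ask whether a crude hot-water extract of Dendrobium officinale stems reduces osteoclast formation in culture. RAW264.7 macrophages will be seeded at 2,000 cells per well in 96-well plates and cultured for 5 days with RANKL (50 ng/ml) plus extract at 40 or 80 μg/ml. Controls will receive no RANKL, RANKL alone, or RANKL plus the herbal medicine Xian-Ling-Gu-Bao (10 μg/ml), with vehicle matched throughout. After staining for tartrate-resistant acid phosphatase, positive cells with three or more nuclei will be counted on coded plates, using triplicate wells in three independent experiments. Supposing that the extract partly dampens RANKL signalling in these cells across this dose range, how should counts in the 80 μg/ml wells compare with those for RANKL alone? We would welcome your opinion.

RAW264.7 cells need sustained RANKL signalling to induce NFATc1, express tartrate-resistant acid phosphatase and fuse. Your seeding density, RANKL dose and five-day culture are conventional, so partial inhibition should leave fewer cells reaching the three-nucleus threshold.

Toxicity could also lower the count, because fusion depends on having enough neighbouring precursors. However, that would require appreciable cell loss or growth arrest. Hot-water extracts of these stems are rich in polysaccharides, and 40 to 80 μg/ml is a modest exposure for such material, so substantial killing is unlikely. A parallel viability assay or total nuclear count would support your interpretation, but I would not expect it to overturn it.

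The other possibility is that counts mislead when fusion is extensive, since one giant osteoclast scores less than several small ones. To reverse the result, your RANKL controls would have to merge into a few very large syncytia, or begin dying, by day five. This would be evident on the stained plates, and ordinarily reduced signalling lowers both number and size under these conditions.

I would expect the 80 μg/ml wells to contain fewer positive multinucleated cells than RANKL alone, but more than the wells without RANKL, which should have almost none. The remaining osteoclasts will probably be smaller, with fewer nuclei. Counts should be similar to or below those at 40 μg/ml, although the size of the reduction cannot be predicted from the information given. Your design is suitable for showing this as it stands.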